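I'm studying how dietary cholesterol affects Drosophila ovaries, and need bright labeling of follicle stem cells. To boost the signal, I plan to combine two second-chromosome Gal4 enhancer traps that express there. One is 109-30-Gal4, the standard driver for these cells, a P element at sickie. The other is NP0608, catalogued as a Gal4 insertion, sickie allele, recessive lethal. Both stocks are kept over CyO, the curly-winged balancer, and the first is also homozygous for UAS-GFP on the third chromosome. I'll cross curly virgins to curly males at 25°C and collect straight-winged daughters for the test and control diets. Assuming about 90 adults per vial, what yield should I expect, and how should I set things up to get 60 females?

On paper, CyO homozygotes die and a third of the survivors are straight-winged. Ninety adults would give fifteen useful daughters, so four vials would give sixty. That assumes a fly carrying both driver chromosomes lives, which is usually safe because drivers usually sit in unrelated genes.

These both sit in sickie. NP0608 is listed as a recessive lethal allele, and 109-30 is an insertion at the same locus, also kept over CyO, which hints that it too is lethal when homozygous. Every straight-winged daughter would have an insertion in both copies of the gene. If they fail to complement, the very class I want disappears, while the vials still look healthy and full of curly flies.

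Could they complement anyway? The lethality might come from unrelated mutations elsewhere on each chromosome, and insertions in a large gene can affect different transcripts. A balancer alone doesn't prove lethality, either. So survival is possible, but nothing stated demonstrates it. Even survivors could be impaired for a gene apparently expressed in the stem cells whose dietary response I want to measure. More vials would not fix that.

What would I gain for the risk? The daughters would have two Gal4 copies but only one UAS-GFP, since only one parent supplies it. The original stock already has one Gal4 and two reporters, so the cross might not even be brighter. That points toward raising the signal through the reporter, leaving one sickie copy intact.

My expectation is few or no straight-winged daughters. I think that more likely than not, though far from certain, and I would drop the double driver. Instead I would cross 109-30/CyO; UAS-GFP virgins to males homozygous for a strong third-chromosome UAS-GFP, with normal second chromosomes. Straight-winged daughters then carry one driver, two reporters and no balancer. They should make up a quarter of the adults, about 22 per vial, so four vials should comfortably supply sixty females to divide between the diets.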